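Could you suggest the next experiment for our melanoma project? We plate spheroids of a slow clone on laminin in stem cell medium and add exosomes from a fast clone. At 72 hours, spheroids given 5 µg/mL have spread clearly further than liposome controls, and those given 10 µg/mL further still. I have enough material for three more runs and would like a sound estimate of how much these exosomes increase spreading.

Most people would simply repeat the addition with matched controls, and here that is right. Addition can mislead when recipients' own exosomes and the medium's growth factors leave no room for a response. That calls for lowering secretion with non-toxic GW4869 and adding donor exosomes back. Your spheroids, however, spread further with each dose, so their response is not saturated.

Run liposomes and both doses in three independent experiments. Divide each spheroid's final area by its starting area, subtract that run's control mean, and report the average difference across runs with its confidence interval.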